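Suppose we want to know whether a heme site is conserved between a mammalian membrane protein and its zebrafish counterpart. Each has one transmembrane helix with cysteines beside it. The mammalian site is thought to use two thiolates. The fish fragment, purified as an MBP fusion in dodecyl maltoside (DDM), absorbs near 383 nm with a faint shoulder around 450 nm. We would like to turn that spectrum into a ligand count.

Purify each fragment in both Triton X-100 and DDM before comparing species. The reason follows from how absorbances add.

Let f be the fraction of bound heme with two thiolates, and assume the rest has one. At each wavelength, A = cl[fε₂ + (1 − f)ε₁], where c is heme concentration and l is path length. The two-thiolate absorptivity, ε₂, peaks near 370 and 450 nm, while ε₁ peaks at 370–385 nm.

Changing a cysteine can lower f, but so can detergent, without lowering c. Either route drives the spectrum toward clε₁. Repeating the same purification cannot distinguish them, so we must hold the protein constant and vary its surroundings.

Accordingly, solubilize equal membrane portions in fresh 1% Triton or 2% DDM, and continue at one tenth of those concentrations. Subtract matching buffer spectra. If the shoulder becomes a distinct band in Triton, the DDM preparation probably understated the ligand count. Compare species and mutants wherever the split band survives, reporting both conditions.

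Triton is only a starting choice with narrow supporting evidence, and neither measurement gives f in living fish.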